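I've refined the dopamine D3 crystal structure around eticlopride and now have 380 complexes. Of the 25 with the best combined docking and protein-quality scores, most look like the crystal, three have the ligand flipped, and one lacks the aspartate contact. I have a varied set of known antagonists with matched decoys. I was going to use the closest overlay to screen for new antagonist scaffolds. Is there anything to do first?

Picking that overlay now could cost you your best model. Only the vacant pocket gets screened, so any of those four oddities might win, and a faithful pose might underperform the crystal.

Turn all 25 into per-residue interaction fingerprints and cluster them at a Jaccard distance of about 0.6. Carry forward each cluster's best scorer, lone members included. Dock your antagonists and decoys into those and the crystal, then choose by early recovery of the families you want. The evidence only justifies giving unusual poses a trial, so recheck the winner with antagonists you withheld.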